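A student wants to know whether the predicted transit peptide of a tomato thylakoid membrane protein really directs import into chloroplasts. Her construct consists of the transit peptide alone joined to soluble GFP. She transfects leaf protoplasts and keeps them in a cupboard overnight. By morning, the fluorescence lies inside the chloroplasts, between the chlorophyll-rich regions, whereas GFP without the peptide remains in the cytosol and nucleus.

**1. What is the usual incubation, and when does it mislead?**

Cells usually spend the night in darkness. This can strand thylakoid membrane proteins in the stroma, so locating those calls for comparing lit and dark plates.

**2. Does that concern apply to her construct?**

It does not. She attached only the transit peptide to soluble GFP, so there is no thylakoid delivery step to stall. Import itself continues in darkness.

**3. How should she proceed?**

She should keep her protocol and conclude that the peptide directs chloroplast import. Stromal fluorescence is the expected outcome.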